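Someone studying cell fusion would naturally assume that a shortened receptor can be tested on the full-length receptor's timetable. But when a peptide replaces its missing end, it performs much better after a long preincubation with that peptide at its own holding temperature, probably because it engages slowly.

An enzymologist might equally assume that glutathione helps every glutathione transferase. With one fluorescent substrate, it accelerates some and hides the activity of others, probably through competition. In each case, a relative's requirements make a capable molecule look deficient.

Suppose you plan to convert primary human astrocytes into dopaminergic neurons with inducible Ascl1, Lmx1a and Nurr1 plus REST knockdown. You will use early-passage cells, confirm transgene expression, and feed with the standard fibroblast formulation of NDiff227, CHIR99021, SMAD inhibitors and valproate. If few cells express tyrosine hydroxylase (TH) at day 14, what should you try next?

Look for a condition that came with the protocol and was never fitted to the new subject, since distance from an optimum can resemble lack of ability.

| Part | Fusion | Enzymes | Conversion |
|---|---|---|---|
| Subject | Shortened receptor | Suppressed enzyme | Astrocyte |
| Default | Timetable | Glutathione | Base and cocktail |
| Possible error | Rescue understated | Activity missed | Source abandoned |

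For astrocytes this remains a suspicion, and the analogies cannot name the right medium. The lead comes from human stem-cell-derived glial progenitors, whose TH efficiency is about twelve times higher in B27/Neurobasal with growth factors and doxycycline, without CHIR99021, SMAD inhibitors or valproate. Fibroblasts, by contrast, benefit from CHIR99021 and prefer DMEM/F12:Neurobasal with N2.

Astrocytes could resemble either, so try all three bases with the complete cocktail, without CHIR99021, and without any cocktail. Keep doxycycline and growth factors constant, and use independent batches. If the medium was limiting, some combination should raise day 14 TH counts. Choose by those counts, because general neuronal markers can miss the difference.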